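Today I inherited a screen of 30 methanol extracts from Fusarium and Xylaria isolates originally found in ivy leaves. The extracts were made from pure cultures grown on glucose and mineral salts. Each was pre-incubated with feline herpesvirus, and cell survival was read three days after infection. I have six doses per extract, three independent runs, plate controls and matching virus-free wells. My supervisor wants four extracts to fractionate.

Is there a reason to distrust a plain potency ranking? With alcoholic extracts of green tissue there would be. Traces of pheophorbide A, a chlorophyll breakdown product, can account for all their protection against an enveloped virus, even with dark incubation. For those, I would quantify the pigment and favor extracts that beat the protection predicted from its pure curve in the same assay. Reports on that effect are mixed, so it needs checking locally whenever leaves are screened.

But these are pure fungal cultures grown on glucose and salts. Fungi make no chlorophyll, and the medium supplies none. The ivy is only where they were found. There is no pigment contribution to subtract, so I'll rank them as usual.

First, I'll check that the infected and uninfected controls separate cleanly on every plate, and that the solvent alone changes neither.

Second, I'll calculate protection as (sample − infected control) / (uninfected control − infected control), using each plate's own controls.

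Third, I'll exclude doses that reduce virus-free viability. I'll also flag any that raise the signal, since stimulated metabolism can pass for protection.

Fourth, I'll keep extracts whose protection rises with dose, exceeds 80% at a non-toxic dose and stands clear of control noise across the runs.

Fifth, I'll fit their dose-response curves and rank by the concentration giving half protection. Where those estimates are too close to separate, I'll prefer the wider gap between protective and toxic doses.

Finally, I'll partition the best four between ethyl acetate and water, retest both phases and fractionate whichever stays active. LC-MS will show which features are enriched in active fractions over their inactive neighbors, and I'll test those candidates as pure compounds before crediting any of them.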